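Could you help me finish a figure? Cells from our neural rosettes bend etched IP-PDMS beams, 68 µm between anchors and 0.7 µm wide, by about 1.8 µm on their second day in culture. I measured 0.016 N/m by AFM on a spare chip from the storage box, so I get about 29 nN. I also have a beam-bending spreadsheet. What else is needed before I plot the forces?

Put that spare chip in medium and recalibrate first. Wetting alone can make these beams about sixfold softer, whereas incubation for two days changes little more. Your force is provisionally 5 nN, although that factor may not transfer between fabrication processes.

Push sideways at midspan, covering 1.8 µm to check linearity. With S as rigid slope over beam slope, cantilever stiffness k_c and tilt θ, use k = k_c/[(S − 1)cos²θ]. Plot k times live deflection.

Skip the spreadsheet, including its stiffening corrections. Untensioned models can undershoot wet stiffness three- to eightfold.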